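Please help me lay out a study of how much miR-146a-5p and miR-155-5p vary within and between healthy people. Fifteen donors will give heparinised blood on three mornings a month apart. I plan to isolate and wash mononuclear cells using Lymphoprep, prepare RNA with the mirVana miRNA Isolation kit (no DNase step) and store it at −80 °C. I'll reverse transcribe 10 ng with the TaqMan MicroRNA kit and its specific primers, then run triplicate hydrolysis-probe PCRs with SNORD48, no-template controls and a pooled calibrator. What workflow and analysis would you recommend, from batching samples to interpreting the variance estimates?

Let's first ask what these assays expect: reasonably clean cellular RNA, with small RNAs retained and enough reference RNA to measure. Washed mononuclear cells extracted with mirVana fit that description well.

We might worry about skipping DNase. However, the stem-loop primer adds sequence during reverse transcription that the PCR needs, so genomic DNA is a poor template, and acid phenol removes most of it anyway. Even a signal seven cycles behind the true one would contribute under 1%. A few no-RT reactions, including SNORD48, can document this.

Heparin can inhibit these enzymes, particularly in RNA from plasma. Here we discard the plasma and wash the cells before extraction, so enough carryover to shift normalised values is unlikely. A dilution series of the pool can confirm linearity while giving us efficiencies.

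We can therefore keep the workflow. We fix collection time, processing delay and washes, record recent illness and differential counts, and lyse promptly. We use the total RNA protocol, freeze aliquots and assay all 45 samples after collection ends. We spread donors and visits across batches so that neither coincides with a plate, running each sample's three assays together with the calibrator and no-template controls. We also split about ten blood samples for independent processing, because PCR triplicates capture only the last step's error.

For analysis, we average triplicates, check SNORD48 stability and fit calibrator-adjusted ΔCt with donor as a random effect, allowing for visit and batch. We report between-donor and within-donor standard deviations, and the intraclass correlation, which is between-donor variance divided by their summed variances. Subtracting the split-sample technical variance estimates biological variation within people, including changes in cell mixture. A within-donor standard deviation of 0.5 cycles would mean that two visits must differ by about 1.4 cycles, or 2.6-fold, to exceed ordinary variation at the 95% level. With fifteen donors, the between-person estimate will have a wide interval.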